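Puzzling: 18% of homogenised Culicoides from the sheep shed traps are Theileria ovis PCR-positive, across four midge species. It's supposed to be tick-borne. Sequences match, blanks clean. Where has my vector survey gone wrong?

Probably nowhere. Your midges have most likely fed on infected sheep, and whole-body PCR is detecting T. ovis in the blood meal. Finding it across four species at a shed fits that well, and isn't evidence of transmission.

1. Test positive and negative extracts with a sheep-specific cytochrome b PCR. Theileria should track with sheep DNA.
2. Test blood from some of the flock to confirm the source, and check the sheep for ticks, especially Rhipicephalus.
3. Sort the next catch into engorged, nulliparous and parous females without visible blood, and test them separately. Positives should concentrate in the engorged group.

Only repeated positives in parous midges lacking sheep DNA would justify further vector work. For now, report "T. ovis DNA detected in Culicoides, probably from blood meals".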